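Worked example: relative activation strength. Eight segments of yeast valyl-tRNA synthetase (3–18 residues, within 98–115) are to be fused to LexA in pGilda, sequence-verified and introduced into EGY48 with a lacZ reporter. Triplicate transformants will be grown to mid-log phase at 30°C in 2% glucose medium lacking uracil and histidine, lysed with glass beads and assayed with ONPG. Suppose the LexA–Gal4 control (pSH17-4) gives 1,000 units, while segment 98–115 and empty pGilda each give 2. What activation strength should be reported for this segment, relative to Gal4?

The tempting calculation subtracts the empty-vector background and divides by the positive control: (2 − 2)/(1,000 − 2) = 0% of Gal4. That figure measures activation strength only if both fusion proteins were present in the cells.

Here the two plasmids use different promoters. In pGilda, the LexA fusion is expressed from the GAL1 promoter, which needs galactose for induction and is strongly repressed by glucose. In pSH17-4, LexA–Gal4 is expressed from the constitutive ADH1 promoter. In 2% glucose, the positive control is therefore made normally, while the segment 98–115 fusion is essentially absent.

The 1,000 units show that the reporter, lysis and ONPG assay work, but they say nothing about expression from pGilda. Even a strong activation domain could read near background under these conditions, and the same applies to the other seven segments. Sequence verification and triplicate transformants cannot reveal the problem, because every correct clone is equally repressed.

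To obtain a meaningful value, grow the transformants in raffinose medium lacking uracil and histidine, then induce with 2% galactose for roughly four to six hours or longer, treating both controls identically. Confirm the fusions with an anti-LexA blot, and calculate 100 × (segment − empty vector)/(Gal4 − empty vector) from the induced cultures.

No activation strength should be reported from these data. The activity of segment 98–115 is undetermined, because it was assayed under conditions that switch off its expression.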